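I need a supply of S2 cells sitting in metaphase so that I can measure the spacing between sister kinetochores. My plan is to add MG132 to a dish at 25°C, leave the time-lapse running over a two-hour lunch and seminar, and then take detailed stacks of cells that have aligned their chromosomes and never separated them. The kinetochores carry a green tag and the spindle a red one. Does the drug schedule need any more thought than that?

The timing problem I know of in these cells concerns catching anaphase. At 25°C, 20 µM MG132 added as the chromatids separate doesn't stop S2 cells from leaving mitosis, probably because inhibition takes too long to develop. If I wanted anaphase arrest, I would start by dosing many marked metaphase cells and keeping those that entered anaphase 30–60 minutes later.

But I want metaphase, and my dish will have had two hours in the drug. Whether uptake is slow or the dose only becomes sufficient with long exposure, I am allowing plenty of time. The metaphase arrests that would count as losses in an anaphase experiment are exactly the cells I need. Any that divide soon after addition simply won't be measured.

Cells arrested in anaphase can slip back into a metaphase-like state, but my rule of taking only cells that never separated their chromatids already excludes them, and the time-lapse lets me apply it. I'll add 20 µM, run the usual vehicle dish, and take my stacks after the seminar as planned.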